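Why would a working protein look useless? I've read that fusing a tag directly to a light-driven pump can abolish its current in frog eggs, possibly by obstructing it or its delivery to the surface.

Similarly, a fluorescent degradation tag on a Toxoplasma kinase impairs the parasite's gliding before degradation is triggered, probably through bulk, so the kinase seems dispensable. Each time, the tag's effect gets attributed to its carrier.

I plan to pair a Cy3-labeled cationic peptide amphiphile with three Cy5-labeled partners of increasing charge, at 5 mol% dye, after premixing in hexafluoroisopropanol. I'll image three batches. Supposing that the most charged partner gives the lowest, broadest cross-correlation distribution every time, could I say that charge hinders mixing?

I'd again be reading a carrier's properties from a conjugate, whose extra group can disturb its contacts. My monomers are the carriers, and the dyes probably perturb each differently. Unlike those proteins, they might score too high or too low, so I could blame charge unfairly.

Both mean and distribution can change when Cy3 and Cy5 trade places, even at this loading and far from the β-sheet segment. I'll image the reverse assignment as well, and drop the image ranking if the order changes or the shift rivals the gaps. Any claim about charge will need two unlabeled results to agree: circular dichroism closer to additive, and monomer deuterium exchange rates that stay more distinct.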